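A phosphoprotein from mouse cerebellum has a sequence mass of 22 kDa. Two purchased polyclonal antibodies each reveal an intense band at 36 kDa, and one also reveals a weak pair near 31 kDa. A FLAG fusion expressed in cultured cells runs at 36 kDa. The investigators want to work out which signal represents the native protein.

Deplete the target, confirm the depletion independently, and compare every band with equally loaded parental material using every antibody. The reason follows from how a band forms. Within the linear range, approximately:

Signal at a position = sum of (abundance × antibody response) for all proteins migrating there.

Intensity therefore cannot separate a scarce target from a plentiful cross-reactant. A second antibody against an overlapping region may respond to both again. Depletion, however, acts on the target's term. If its contribution is T, other proteins contribute C, and a fraction f remains, the signal changes from T + C to fT + C. A pure target band falls in proportion, while an off-target ideally stays put. When f is near one, as in a leaky gene trap, the test says little.

Position has its own equation:

Apparent fusion size = apparent untagged size + tag mass + extra mobility shift.

The last term is unknown, so the fusion can land on an off-target above the real protein. The remaining steps address these unknowns.

1. Change the antibody response. Map the immunogens and add an antibody against a separate region, which is unlikely to share C.
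2. Eliminate the tag terms. Run empty-vector, untagged and tagged transfections together, detect with antibody to the protein, and take the untagged position as the reference.
3. Raise T by selecting a tissue or age with abundant mRNA.
4. Lacking a clean knockout, use a species that differs within one immunogen. The candidate should vanish with that antibody yet persist with one against a conserved region. Enrich on phosphate-affinity beads first so that absence means something.
5. Accept a band when depletion, independent recognition and position agree. Test a doublet for phosphorylation by mass spectrometry of each purified band.

Practical support comes from a single acidic, largely disordered protein, so measure your own shift and hold the weak pair to the same tests.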